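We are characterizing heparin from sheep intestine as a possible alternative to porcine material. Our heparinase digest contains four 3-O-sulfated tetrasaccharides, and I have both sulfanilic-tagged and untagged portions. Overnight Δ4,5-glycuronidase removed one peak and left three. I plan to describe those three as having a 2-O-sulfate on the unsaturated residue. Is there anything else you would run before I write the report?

Yes, run Δ4,5 2-O-sulfatase, because those three remain unassigned. Tetrasaccharides of this class frequently withstand glycuronidase with no terminal 2-O-sulfate at all. Only the vanished peak has told you something, namely that it probably has a free 2-OH.

Take 100 µL of tagged digest, dilute it three- to fivefold with 5 mM sodium phosphate at pH 7.0, and add 20 milliunits of sulfatase as the only enzyme. Leave it for 24 hours at room temperature beside an untreated sample and, if available, a known positive.

By LC-MS with detection at 265 nm, a 2-O-sulfated peak should give way to a differently retained product that is 79.96 Da lighter. That product may simply enlarge an existing peak. An unaffected peak probably lacks the sulfate.

Next, compare untagged spectra with references of both types under the same conditions. The sulfate brings the maximum near 232 nm about 2 nm lower. Report agreeing results as assignments and the others as tentative. Do not insist that the products then yield to glycuronidase, since they can resist too.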